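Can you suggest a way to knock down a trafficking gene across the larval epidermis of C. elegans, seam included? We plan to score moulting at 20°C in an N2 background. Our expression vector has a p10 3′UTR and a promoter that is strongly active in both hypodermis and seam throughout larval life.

Whenever one construct must cover two tissues, I ask whether either depends on the other for its supply, since the recipient may go untreated. A hypodermal hairpin, apparently driven by dpy-7syn1, can silence GFP locally yet spare the seam despite systemic RNAi. Findings on spread vary between labs, so check reporters in both tissues if you ever use such a driver.

With your promoter, though, both tissues will make their own RNA, and nothing has to cross between them.

One ordinary hairpin is the right design. Clone a few hundred base pairs of exon in sense and antisense orientations around an intron spacer, inject it with a red co-marker, and compare moulting in carriers and non-carrier siblings.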